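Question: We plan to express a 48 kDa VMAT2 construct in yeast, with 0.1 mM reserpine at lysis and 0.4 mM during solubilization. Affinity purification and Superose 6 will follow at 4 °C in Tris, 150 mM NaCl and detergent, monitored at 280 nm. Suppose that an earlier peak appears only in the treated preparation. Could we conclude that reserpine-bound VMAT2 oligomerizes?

Best answer: You would be inferring what a particle contains from its size and its treatment history. Elution position doesn't identify the extra mass, and exposure to a drug in lysate doesn't show that the drug is there two columns later. Even very tight binding in energized membranes may be a poor guide to behavior in detergent.

Both "reserpine-bound" and "oligomerizes" could therefore be wrong. Under conditions like yours, some VMAT2 can associate with yeast cytochrome c oxidase and emerge lumen-facing, with nothing in its pocket. Whether the drug never binds or leaves along the way is unknown. Other labs report mixed results, so test your own material. The peak alone would show only that treatment changes what you recover.

First identify the species. Look for yellow color and extra gel bands, and search mass spectrometry data against the whole yeast proteome. If you find a partner, use colocalization and co-immunoprecipitation before giving it any biological meaning.

Then address occupancy separately. Split the purified fraction and incubate half with 100 µM reserpine, in molar excess, for two hours on ice. A proton gradient accelerates binding but isn't required. Freeze both halves and compare the maps. If the early dose failed, only the redosed half should be cytoplasm-open with ligand density. Start the early-only model empty, and build reserpine only where the density supports it.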